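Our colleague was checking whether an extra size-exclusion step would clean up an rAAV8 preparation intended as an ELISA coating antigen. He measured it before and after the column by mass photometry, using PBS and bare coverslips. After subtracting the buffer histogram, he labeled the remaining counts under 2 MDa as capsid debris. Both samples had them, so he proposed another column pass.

Another pass may only waste antigen. Intact capsids appear to generate such counts as they attach to glass and detach, so the signal would survive both purification and blank subtraction. He should replot with negative masses included and divide capsid unbinding events by all capsid events, using mirrored windows. A fraction nearing one half, with low-mass spreads of both signs, points toward background. Sedimentation velocity at 230 and 260 nm should decide the matter. If nothing trails the capsids, these counts give him no reason to purify again.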